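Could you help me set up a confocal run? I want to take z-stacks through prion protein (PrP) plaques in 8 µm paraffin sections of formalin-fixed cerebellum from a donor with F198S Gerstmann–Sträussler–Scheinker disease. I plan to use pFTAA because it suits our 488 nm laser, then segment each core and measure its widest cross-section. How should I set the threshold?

Change the dye before choosing a threshold. In fixed F198S cerebellum, pFTAA lights a rim around each core while the core stays dark, and HS-84 does the same. Optical sectioning would give you a sharper picture of that rim. Its fluorescence is probably due to amyloid-β (Aβ), and you cannot assign it to PrP even in tissue free of tau.

Here is the plan I would follow.

1. Stain with thioflavin S, which does light the cores, and adjust excitation and detection to suit it.
2. Treat the preceding section with 88% formic acid for 15 minutes at room temperature, then apply 3F4 at 1:500. You need a mid-region PrP antibody like this because those against either end miss the cores.
3. Stain the following section for Aβ with NAB228 at 1:200. Thioflavin S binds Aβ too, so your software could join rim and core into one object.
4. Align both immunostains with each stack.

Then threshold the thioflavin S signal in PrP-confirmed cores, using the Aβ image to help assign rims to a separate mask.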